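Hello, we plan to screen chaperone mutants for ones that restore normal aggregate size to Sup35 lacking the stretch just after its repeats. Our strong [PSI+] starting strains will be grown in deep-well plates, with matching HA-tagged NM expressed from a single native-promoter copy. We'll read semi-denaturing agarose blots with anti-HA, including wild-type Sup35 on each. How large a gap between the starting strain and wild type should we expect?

Thanks for asking. Your baseline comes entirely from cells that manufacture their own label, and that label contacts the structure you are scoring. Wherever this is so, the supposedly untreated state may already be altered. In flies, a driver line used to mark neurons can apparently shorten their branches, possibly through toxicity, and every specimen from that line is subject to the same bias.

In your strains the marker is NM, and you may well see no gap at all. The deletion normally gives slightly larger aggregates, but the fragment can abolish the difference, perhaps by recruiting chaperones. You would be screening for rescue of a phenotype that was already hidden, and inactive candidates could look like successes.

A single matching copy under the native promoter is enough to do this. Before screening, establish the gap in fragment-free strains, with Sup35 antibody and matched protein levels. Screen that way if you can. If HA is essential, use matching full-length Sup35 tagged between the M and C domains, after confirming side by side that it preserves the gap's direction and approximate size.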